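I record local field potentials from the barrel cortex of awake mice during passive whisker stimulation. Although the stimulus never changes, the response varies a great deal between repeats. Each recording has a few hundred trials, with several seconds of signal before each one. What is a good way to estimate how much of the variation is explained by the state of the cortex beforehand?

Use one layer 4 channel, with prestimulus voltage level and a synchronization ratio as predictors, and tune the ratio's numerator for every recording. Divide power in a candidate band by 1–50 Hz power, trying lower limits from 1 Hz and upper limits from 5 through at least 40 Hz. Choose by five-fold cross-validation on 70% of trials, then report the band and variance explained on the remainder. The standard 1–5 Hz band, borrowed from anesthesia, overlooks faster waking changes and may lower your score by a third. If you cannot tune, start near 1–27 Hz.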